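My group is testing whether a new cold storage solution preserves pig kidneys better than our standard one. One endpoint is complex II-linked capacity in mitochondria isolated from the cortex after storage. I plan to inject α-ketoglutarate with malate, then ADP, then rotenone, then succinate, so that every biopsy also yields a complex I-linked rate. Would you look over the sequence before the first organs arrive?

Replace your opening substrates with 10 mM glutamate and 2 mM malate, and judge the solutions on the succinate plateau from those runs. What goes in before rotenone still matters afterwards. Added α-ketoglutarate can slow succinate oxidation enough to make different groups look alike, probably by raising the complex II inhibitor oxaloacetate, which glutamate draws off. You could thus overlook a better solution. This rests on limited evidence from mouse brain, so try both mixtures on kidney preparations from each storage condition and see whether the rates, or the gap between solutions, change.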